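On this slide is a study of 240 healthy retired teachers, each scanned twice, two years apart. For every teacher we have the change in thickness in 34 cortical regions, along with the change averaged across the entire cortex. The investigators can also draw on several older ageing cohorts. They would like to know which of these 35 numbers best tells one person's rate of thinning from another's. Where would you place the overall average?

Think about how each number comes to be. A teacher's cortex really thins, partly everywhere at once and partly in a local pattern. Then measurement adds error, which is also partly widespread and partly local. When you average, much of the local error disappears, and so does much of the local biology. The widespread parts of both survive.

If you voted for first place, you forgot the lost biology. If you voted for last because head motion affects everything, you forgot that thinning is shared too. The two reductions come out roughly even, so bet on the middle or a little above it. That is a starting expectation for healthy adults, and the spatial correlation of the errors is not well established. Let's see how you would test it.

Begin with longitudinal processing of every scan. Then get S, the variance of slopes, from similar people scanned at least four times over more than four years. Take out curved age trends, sex and scanner effects before fitting slopes in percent per year. Noise will pad S by about a tenth, and selective dropout will trim it. Our teachers cannot supply S, since their two-year spread is largely noise.

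For E, the error variance, take percentage differences between scans days or weeks apart and halve their variance. Back-to-back scans can repeat the same mistakes.

Assuming straight-line change and independent errors, reliability is S/(S + E/T). T adds up the squared distances of the scan times from their mean, so here it is one plus one. Every measure has the same T, which leaves S/E to decide the order. Examine both.

Now change the source cohorts and watch how much the order moves. Wherever three scans exist, compare E/T with squared slope standard errors. And read the actual values, because here typical thickness reliability will probably be below a quarter. What these investigators need most is more years.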